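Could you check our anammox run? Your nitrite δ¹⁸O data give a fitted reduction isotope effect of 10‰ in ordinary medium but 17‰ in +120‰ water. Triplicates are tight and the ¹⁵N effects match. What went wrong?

Most likely the run is fine and the fit is counting oxygen exchange between nitrite and water as fractionation. Exchange pulls nitrite towards a value roughly 12 to 14‰ above the water, so in +120‰ water it adds a rise that a Rayleigh fit attributes to reduction. Even a model that includes exchange can do this if it misses some. Exchanging only about 5 to 10% of the oxygen could explain the gap, while leaving ¹⁵N and the replicate agreement untouched. The 10‰ may be biased too, so I wouldn't report either value yet.

The exchange could be happening in the bottles, either abiotically or through the cells. Abiotic exchange is faster when warm and at lower pH, and anammox cells can add greatly to it, possibly in part through reversible conversion of nitrite to nitrate. It could also have happened in storage, especially if samples sat near neutral pH or met acid. A less likely cause is calibration, if the labelled samples lie well beyond your nitrite standards.

The quickest check is to look at the time-zero samples and any cell-free or killed controls in heavy water. An offset already present at time zero points to storage or handling. Controls that climb with incubation time show abiotic exchange, while flat controls with a discrepancy in the live bottles implicate the cells. If you have no controls, incubate nitrite in sterile labelled medium at the same pH and temperature for the length of the run.

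Then refit each bottle separately against time, using measured water values and an exchange rate, with the equilibrium offset fixed for your temperature. Include the branch to nitrate, which takes about a fifth of the nitrite and has its own isotope effect. Compare every parameter between waters, including the combined isotope effect on new nitrate, since pooling would hide any drift. If they differ, refit at a series of fixed exchange rates common to all bottles. If everything then agrees, you can pool and needn't repeat anything.

If not, rerun with added waters near +25 and +60‰ to separate trend from scatter, and more biomass to shorten the incubation. Filter samples immediately and either convert them that day or freeze them at about pH 12, with standards treated identically. Report any remaining drift as model uncertainty, favouring the ordinary-water estimate for natural samples and using the heavy bottles mainly to constrain exchange.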